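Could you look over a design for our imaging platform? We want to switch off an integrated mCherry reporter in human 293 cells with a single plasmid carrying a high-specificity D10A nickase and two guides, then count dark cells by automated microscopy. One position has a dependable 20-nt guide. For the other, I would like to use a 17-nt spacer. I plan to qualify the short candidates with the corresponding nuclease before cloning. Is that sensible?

Skip that qualification step and clone the short candidates beside your dependable guide. A 17-nt guide can sit at background with a high-specificity nuclease and still support knockout in a nickase pair, so your filter could reject the very guide you want. Counting cells by microscope makes no difference to this.

Build the plasmids with Sniper-Cas9-D10A. It handles 17-nt spacers better than eSpCas9(1.1)-D10A, at the price of lower specificity with full-length guides such as your partner. Choose short guides on the strand opposite that partner, with the PAMs facing away from each other and a gap of at most about 100 bp.

On one plate, with DNA amounts matched, image each pair, each member alone with nickase, the short guide with nuclease, a non-targeting construct and a validated pair. Rescue means clearly more dark cells than with either lone nick or the short guide's nuclease well.

If the validated pair fails, repair the assay. If only new pairs fail, try another partner or ordinary D10A before redesigning. Otherwise, adopt the construct that darkens the largest share of cells.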